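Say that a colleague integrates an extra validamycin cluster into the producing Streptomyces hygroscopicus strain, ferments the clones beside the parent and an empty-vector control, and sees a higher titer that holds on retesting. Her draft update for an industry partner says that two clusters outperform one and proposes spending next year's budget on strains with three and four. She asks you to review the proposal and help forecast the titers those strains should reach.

The improved clones are worth keeping, but the forecast assumes that copy number produced the gain. Her integration also put a cluster in a different chromosomal context, and neither control separates those changes. In some producers, one relocated cluster can perform as well as two copies. Experience is not uniform across labs, so the budget should rest on a test of this strain.

She should delete the native sequence corresponding to the whole construct, confirm loss of validamycin, and integrate the cluster cloned from the same parent. After establishing copy number and site by qPCR and junction PCR, she should ferment several independent relocated, two-copy and empty-vector clones beside the parent and compare their distributions.

If relocated clones stay at the empty-vector level, dosage explains the gain and a third copy is reasonable to try. If they fall in between, only the step from relocated to two-copy titer supports that proposal. If they equal the two-copy clones, one relocated copy suffices, perhaps with precursor supply capping both, and these data give no reason to expect more from further copies.

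For now, tell the partner that integration raised titer, omit the forecast, and make this control the next milestone.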